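Does an empty site in a micrograph mean that nothing was ever bound there? Immunologists map vaccine responses by mixing antibody fragments with a target protein, purifying the complexes and imaging them. Some responses are missed, possibly because fragments with a weak grip fall away during purification. The general point is that an image records only those associations that endure its preparation.

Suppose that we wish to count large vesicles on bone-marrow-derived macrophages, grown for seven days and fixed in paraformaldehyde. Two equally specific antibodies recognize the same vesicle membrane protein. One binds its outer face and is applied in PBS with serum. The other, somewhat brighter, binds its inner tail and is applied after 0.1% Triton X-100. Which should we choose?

The routes differ in how much disruption an attachment must bear before it is recorded. Each added stress selects for firmly held material and lowers the apparent amount of the rest. Vesicles stand where the antibody fragments stood, with the cell as their target, although the threat here is detergent attacking membranes. The brighter antibody could therefore give the smaller count, wrongly suggesting sluggish secretion.

Choose the outer-face antibody, which needs no permeabilization. On fixed J774A.1 macrophages, large vesicles detach at just 0.01% SDS plus 0.004% Triton. Similar fragility in primary cells is only suspected, so test it with transmitted-light counts after fixation and after staining. If an internal label becomes necessary, start with 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature and one gentle wash. Even that procedure can cost the cell line about half its vesicles, so regard stained counts as lower limits.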